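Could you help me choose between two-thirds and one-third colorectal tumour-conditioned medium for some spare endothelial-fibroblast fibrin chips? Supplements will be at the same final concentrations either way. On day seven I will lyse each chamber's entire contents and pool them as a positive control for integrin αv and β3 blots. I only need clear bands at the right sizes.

Two-thirds is fine. People usually worry about diluting the supplements, but you are holding those constant.

Choosing the strongest treatment for a self-organising system does give me pause, because extra drive can spoil the structure being built. Actin filaments propelled by surface-bound motors form fewer rings when heavily loaded, probably because crowding holds them in straight streams. Half or more conditioned medium raises integrin further in well-plate cultures, but in chips like yours it makes vessels misshapen and unreliable to perfuse. Someone delivering particles should therefore stay near one-third.

Your networks may well distort, and the gel may pull away from the walls. But this only spoils an experiment that depends on shape or flow, and you are dissolving everything in the chamber, attached or not. The proteins will run at the same sizes whether or not the vessels were open. Go ahead with two-thirds and harvest as planned.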